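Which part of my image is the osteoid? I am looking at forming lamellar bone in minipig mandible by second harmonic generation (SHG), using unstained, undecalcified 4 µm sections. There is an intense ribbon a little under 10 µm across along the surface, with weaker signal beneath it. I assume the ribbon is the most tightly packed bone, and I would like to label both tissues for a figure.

Get a backscattered electron image of that exact section and align it to your SHG image using osteocyte lacunae. A neighboring section will not match well enough.

If the ribbon has little or no mineral, provisionally label it deep osteoid, with bone in the mineralized region beneath. Expect that outcome, because deep osteoid tends to outshine mature bone in these preparations while containing far fewer fibrils. Ordered collagen molecules can suffice for SHG, and mineral possibly suppresses the signal. The evidence is still limited, so let your overlay decide the labels.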